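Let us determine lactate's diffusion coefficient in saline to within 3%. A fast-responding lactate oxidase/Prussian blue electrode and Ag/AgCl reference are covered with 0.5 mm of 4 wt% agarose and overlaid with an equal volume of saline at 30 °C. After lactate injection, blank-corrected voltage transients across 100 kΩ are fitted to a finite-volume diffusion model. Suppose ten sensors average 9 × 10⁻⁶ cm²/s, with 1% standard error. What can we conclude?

The agarose is intended to hold a still layer of saline over the electrode, but it is also the medium through which the lactate diffuses. Its fibres and associated water obstruct and lengthen diffusion paths. Lactate is much smaller than the pores and should bind little, yet a 4 wt% gel would still be expected to slow it by roughly 10 to 20%. That is several times the 3% target, and it affects all ten sensors alike. The saline overlay does not remove the problem, because injection stirs that layer and all detected lactate must still cross the gel.

Casting and soaking the gel also set the path length. The fitted coefficient scales with thickness squared, so a shared error of only 8 µm in 0.5 mm uses the whole 3% allowance.

The electrode consumes lactate as well as detecting it, and the resistor lets its potential shift with current. These effects could alter the transient, although they should be modest at low signals with the correct boundary condition in the model.

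The value of 9 × 10⁻⁶ cm²/s is therefore an apparent diffusion coefficient in 4% agarose at 30 °C, and the 1% standard error describes only its precision. The coefficient in free saline is probably higher, roughly 1.0 to 1.1 × 10⁻⁵ cm²/s, and has not been determined to within 3%. Reaching that target requires measurements at several agarose concentrations, with measured thicknesses, extrapolated to zero gel, or a gel-free method such as Taylor dispersion.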